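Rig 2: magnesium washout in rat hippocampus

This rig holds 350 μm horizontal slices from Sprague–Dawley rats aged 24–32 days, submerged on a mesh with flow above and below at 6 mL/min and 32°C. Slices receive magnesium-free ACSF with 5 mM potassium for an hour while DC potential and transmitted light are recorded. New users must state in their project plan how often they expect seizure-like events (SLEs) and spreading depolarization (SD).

1. Write down SLEs in about 75% of slices, plausibly 50–90%, and SD at or near zero. Submerged rat slices rarely develop SD spontaneously, even when young and perfused on both sides.

2. Check the species and chamber behind any rate you borrow. Mouse slices reach about 80% SD on a rig like this and about 20% with upper flow alone, so copying either figure would inflate your forecast.

3. Name SLEs as the main endpoint. If the project requires SD, use mice here, move rat slices to a true interface chamber, or evoke it with focal potassium.

4. Record from CA3 throughout the hour, because SD generally starts there and events can arrive late.

5. Log SD only when a large negative shift accompanies a slowly travelling optical wave, because the opening bursts resemble those of SLEs.

6. Before reporting no SD, confirm that the rig detects it in mouse slices, and give 3/n as the approximate 95% upper limit for n independent slices. Our planning figures derive from one laboratory and may vary with strain.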